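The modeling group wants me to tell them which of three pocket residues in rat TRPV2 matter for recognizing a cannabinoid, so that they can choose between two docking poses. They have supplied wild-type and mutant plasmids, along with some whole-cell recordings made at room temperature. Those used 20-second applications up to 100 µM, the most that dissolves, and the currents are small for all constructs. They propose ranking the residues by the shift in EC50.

The ranking depends on whether those EC50s describe steady state. With a weak agonist, 20 seconds probably captures only part of the response, so a slower mutant could pass for a less sensitive one. Sensitizing the channels would not be enough, since room-temperature currents can still take minutes to develop. I will collect new curves with one heat priming followed by continuous recording at 42 °C.

First I must check each construct's heat threshold and standing current at 42 °C, because mutations can change both. A mutant that is already substantially open there cannot be compared at face value.

Each coverslip will supply one cell, since heat reaches the others. Solutions will be calcium-free, with EGTA at 5 mM in the bath and 10 mM in the pipette. I break in at 25 °C, clamp at −70 mV and, with no agonist present, heat once at 5 °C/s to about 60 °C. Wild type should show a sharp inward current near 55 °C.

Then I set the perfusate to 42 °C for the rest of the recording. From a holding potential of 0 mV, I run −100 to +100 mV ramps at 0.4 V/s each second. Once the baseline is stable, I give 10, 30, 60 and 100 µM, advancing only when the current stops changing and filling in the steep region. Vehicle and untransfected cells go through the same temperatures.

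I subtract the primed warm baseline and fit each voltage extreme to I = Imax/[1 + (EC50/c)^h], for concentration c and Hill coefficient h. Four points barely constrain three parameters, so any construct still climbing steeply at 100 µM gets no numerical shift.

The procedure rests on sparse evidence, so I will verify plateaus for every construct. The modelers will receive apparent EC50s for heat-primed channels at 42 °C, with a reminder that shifts can reflect gating as well as binding.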